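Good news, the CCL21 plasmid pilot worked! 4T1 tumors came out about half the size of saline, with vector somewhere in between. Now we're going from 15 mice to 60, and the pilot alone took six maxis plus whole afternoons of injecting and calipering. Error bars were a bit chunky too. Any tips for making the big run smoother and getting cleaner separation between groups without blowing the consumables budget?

Nice result! Design the big run around CCL21 versus vector, since that smaller gap is the one that shows CCL21 is doing something.

1. I'd use 24 CCL21, 24 vector and 12 saline mice, giving about 80% power for a difference of a little over 0.8 standard deviations. Check that against your pilot.

2. Replace 24 maxis with one endotoxin-free gigaprep per plasmid. Four 50 µg doses for 24 mice need about 6 mg with overage, and a giga yields up to 10 mg. Get a vendor quote if your yields are low.

3. Lyse gently and don't overload columns, because endotoxin and bacterial genomic DNA can add to any CpG effect. Even endotoxin-negative kit DNA can carry immunostimulants that slow tumors, so give both plasmids three Triton X-114 extractions and reprecipitate, allowing for some loss. It's cheap and may widen the gap, though contaminants could also be helping CCL21, so check growth curves in a few mice first. Check endotoxin and supercoiling, then freeze coded aliquots for each dosing day.

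4. Run two blocks of 30 a week apart, with all groups in each, using the same cell passage. Implant a few spares and randomize at 50 to 80 mm³.

5. Prefill insulin syringes and inject a fixed volume slowly, pausing before withdrawal to limit leakage. Caliper twice weekly, with one blinded person measuring and another recording.

6. Analyze log volumes with a mixed model that includes block. Set the endpoint and ulceration criteria beforehand, since 4T1 often ulcerates before reaching size limits.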